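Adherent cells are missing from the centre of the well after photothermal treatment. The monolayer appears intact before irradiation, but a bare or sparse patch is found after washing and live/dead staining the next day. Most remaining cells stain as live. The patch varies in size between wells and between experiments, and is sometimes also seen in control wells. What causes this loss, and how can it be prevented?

Most likely, killed cells detach and are washed away, leaving only survivors to stain. Patches in controls suggest handling contributes too, either from pipetting onto the monolayer or from the centre drying after aspiration. If only irradiated controls are affected, check for laser heating without particles. A power that is harmless at room temperature may damage cells starting at 37 °C, so titrate it on particle-free cells at your assay temperature.

Image the same wells before irradiation, afterwards, and before and after each wash, including an unirradiated control. Rounding or loss matching the beam before washing indicates thermal damage, while healthy cells vanishing during washing indicates handling.

Add concentrated live/dead stain directly to the medium without washing, and stain a parallel plate two to four hours after treatment. For essential exchanges, pipette warm liquid down the wall, a few wells at a time, leaving a little behind. Fix the beam position, and try collagen or poly-D-lysine if controls still lift.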